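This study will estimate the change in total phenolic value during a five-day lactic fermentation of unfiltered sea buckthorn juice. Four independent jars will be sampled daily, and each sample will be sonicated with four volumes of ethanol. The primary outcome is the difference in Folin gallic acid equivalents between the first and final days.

Solids will remain in every aliquot until the Folin reaction is complete. Extracts will be resuspended, reacted, filtered through 0.22 μm nylon and read immediately at 760 nm, alongside identically handled standards and blanks.

Prior filtration or fast centrifugation can discard up to roughly a third of the response, even from sonicated extracts. That share may shift during fermentation and bias the primary outcome. Because supporting evidence is limited, first-day and final-day extracts will also be cleared before reaction, and the difference between orders will be reported.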